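Anyone purifying an antibody Fab fragment would assume that a clean 50 kDa band means correctly paired heavy and light chains. Yet some heavy chains pair with themselves, forming inactive dimers of the same size that inflate the apparent yield.

Similarly, a fast gel band is taken to mean that a DNA strand has cut itself, although salt can fold intact guanine-rich strands to run just as fast. In both cases, an unexpected molecule occupies the expected position.

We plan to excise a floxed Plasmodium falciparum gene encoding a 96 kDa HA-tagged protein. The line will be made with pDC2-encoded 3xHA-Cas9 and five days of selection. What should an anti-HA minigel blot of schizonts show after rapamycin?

A band may survive even complete loss. Like the dimer and the folded strand, a presumed Cas9 fragment can run where the product belongs, near 95 kDa, making the knockout look partial. Tagged Cas9, itself about 168 kDa, can persist after selection, though how often is unknown. The parent shows neither band.

1. Load stage-matched parent, DMSO-treated and rapamycin-treated samples, and verify excision by PCR.
2. Add a line expressing the same Cas9 without another HA protein, and check that it shows the 168 kDa band.
3. Run long enough to separate close bands, and image the entire membrane.
4. Exclude bands shared with that line and unchanged by rapamycin as probably Cas9-derived.
5. Measure the band that is absent from both controls and lost after excision.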